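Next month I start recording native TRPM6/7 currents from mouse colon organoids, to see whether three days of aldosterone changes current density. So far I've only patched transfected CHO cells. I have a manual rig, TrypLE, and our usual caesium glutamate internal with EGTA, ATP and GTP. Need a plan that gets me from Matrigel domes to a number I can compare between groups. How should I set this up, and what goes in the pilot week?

I'd patch single dissociated cells with a magnesium-free internal, leaving out your usual ATP and GTP, because magnesium and Mg-nucleotides suppress these currents. Overexpressed TRPM6/7 can resist MgATP, but don't count on that in native cells. Try (mM) 120 caesium glutamate, 8 NaCl, 10 EGTA, 5 EDTA and 10 HEPES, pH 7.2. For the bath, use 140 NaCl, 5 CsCl, 1 CaCl2, 10 HEPES and 10 glucose, pH 7.4.

Differentiate the organoids, since TRPM6 is mainly in surface colonocytes, and give 10 nM aldosterone or vehicle for three days. Remove Matrigel cold, digest in TrypLE for 5 to 10 minutes at 37°C, and plate on poly-L-lysine with 10 µM Y-27632. Record within one to four hours.

Using 3 to 4 megaohm pipettes, hold at 0 mV and ramp from -100 to +100 mV every two seconds until the current plateaus. Your number is plateau current at +80 mV, minus the break-in current, divided by capacitance.

In the pilot week, spend two days on dissociation and seals, two on time course and block by 10 µM NS8593, and one on a blinded comparison. Check Scnn1g induction to confirm aldosterone worked. If seals are poor, try sparse monolayers.

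Then aim for six to eight cells per group from each of four or five mice, treating mouse as the replicate. This measures maximal current, so if nothing changes, repeat with about 0.5 mM free magnesium to look for altered regulation.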